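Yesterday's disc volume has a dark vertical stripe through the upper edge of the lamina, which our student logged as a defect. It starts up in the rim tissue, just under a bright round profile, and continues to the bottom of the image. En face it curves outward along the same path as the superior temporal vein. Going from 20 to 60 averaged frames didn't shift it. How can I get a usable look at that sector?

That's the vein's shadow, which averaging can't remove, so your best chance is to look under it from another angle.

- Dilate and rescan with enhanced depth imaging through pupil positions about 2 mm either side of centre, perpendicular to the vein. The shadow shifts relative to the lamina, so register the volumes and combine the clear parts.
- Try adaptive compensation on yesterday's linear intensity data. It helps with partial shadows but can't recover absent signal.
- Use 1050 nm swept source if available, although large veins still cast shadows.

Have your student relog it as vessel shadow, and mark whatever stays hidden as ungradable. Only call a defect if the gap stays fixed in the tissue when the shadow moves off it.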